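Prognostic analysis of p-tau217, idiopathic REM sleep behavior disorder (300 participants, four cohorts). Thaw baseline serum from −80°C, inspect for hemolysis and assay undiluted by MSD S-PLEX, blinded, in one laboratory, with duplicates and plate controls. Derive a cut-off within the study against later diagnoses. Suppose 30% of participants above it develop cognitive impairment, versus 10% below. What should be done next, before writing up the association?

The straightforward reading is that higher baseline p-tau217 marks about three times the risk of cognitive impairment, an absolute difference of 20 percentage points.

Could using serum undermine that, given that it can read lower than plasma? A proportional reduction would move the cut-off while leaving participants in the same order. Everyone was measured in the same matrix and laboratory, and no plasma threshold was borrowed. Serum would have to scramble the ranking, for example by pushing many samples down to the detection limit. That is unlikely with undiluted samples on an assay this sensitive, and the duplicates and plate controls would reveal it. Such noise in a blinded assay would also tend to weaken an association, so it would not explain this one. There is no need to repeat the work in plasma.

The next step is to finish the usual prognostic analysis. Model time to impairment against continuous log p-tau217, adjusting for age, sex and baseline cognition and stratifying by cohort. Because the cut-off was chosen against these same outcomes, bootstrap the whole selection procedure to correct the threefold contrast for optimism, and check it by leaving out each cohort in turn. Give confidence intervals throughout.

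If the association persists, write it up as a prognostic association for serum p-tau217, with a cut-off specific to this matrix and assay that awaits external validation.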